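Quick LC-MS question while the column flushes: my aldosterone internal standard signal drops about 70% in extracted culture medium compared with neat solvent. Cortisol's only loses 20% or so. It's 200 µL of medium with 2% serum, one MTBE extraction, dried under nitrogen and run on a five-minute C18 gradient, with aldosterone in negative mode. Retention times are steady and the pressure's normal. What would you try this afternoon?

My bet is ion suppression from the medium, with poor extraction second, since aldosterone is fairly polar and one MTBE pass can leave a good deal behind. Separate the two first by preparing internal standard in neat solvent, blank medium spiked after extraction, and blank medium spiked before extraction. Run triplicates with the same nominal final concentration and reconstitution solvent.

The post-extraction spike divided by neat gives you the matrix effect, and the pre-extraction spike divided by the post-extraction spike gives recovery. You may find some of each.

If the post-extraction spike is low, stretch the gradient to eight or ten minutes, making it shallower around aldosterone, and finish with a two-minute high-organic wash and full re-equilibration. Phenol red is a candidate if your medium contains it, so look for m/z 353 in negative mode near your peak. Washing the MTBE layer with a little water and staying clear of the interface will reduce polar carryover. Also try injecting half as much, because losing much less than half the signal supports suppression.

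If recovery is low, extract twice with 1 mL of MTBE, vortexing for five minutes each time, and pool the extracts. Freezing the aqueous layer on dry ice makes decanting cleaner. Ethyl acetate is a good alternative, though it brings more matrix along. Dry at no more than 40°C, dissolve the residue in a little methanol, then add water to match your starting conditions.

If neither helps enough, move to polymeric reversed-phase SPE, washing with 10 to 20% methanol and eluting with methanol. If your mobile phase contains formic acid, replacing it with about 0.2 mM ammonium fluoride often improves negative-mode aldosterone sensitivity, but flush the acid out first and check column compatibility.

Your existing results may still be usable. A coeluting labeled standard added before extraction corrects for both losses, provided your low QC in medium still meets accuracy and precision limits.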